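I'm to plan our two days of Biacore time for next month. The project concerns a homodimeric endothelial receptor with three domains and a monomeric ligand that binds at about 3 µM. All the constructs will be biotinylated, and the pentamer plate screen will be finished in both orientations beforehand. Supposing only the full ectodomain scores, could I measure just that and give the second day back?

I must put the plate-negative domains on the schedule first. With a homodimeric receptor, a domain can miss in both plate orientations yet bind with near-intact affinity when immobilised for SPR, so booking only for hits could cost us the site.

I'll keep both days. Each chip will carry a tag reference, the ectodomain and as many domains as fit, at equivalent molar loadings. I'll inject ligand from 0.3 to 30 µM and compare equilibrium affinities. Dimer cloning can wait, and any remaining hours go to whichever domain matches the ectodomain.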